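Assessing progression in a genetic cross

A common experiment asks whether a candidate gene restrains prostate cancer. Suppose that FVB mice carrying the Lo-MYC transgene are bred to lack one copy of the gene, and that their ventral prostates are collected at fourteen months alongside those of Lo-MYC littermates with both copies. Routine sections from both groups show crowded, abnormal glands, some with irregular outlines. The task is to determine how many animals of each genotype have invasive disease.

The decisive evidence is infiltration combined with complete loss of basal cells. Loss of the muscle sheath is easier to see, but in MYC-driven prostate it often occurs while a lesion is still in situ. Using it as the criterion exaggerates invasion.

First, prepare three serial sections, one for H&E, one for smooth muscle actin (SMA), and one for p63 or keratin 5. Normal glands provide the positive control for basal staining. Luminal keratins are unsuitable because they persist through both in situ and invasive stages.

Second, find the breaks in the sheath and trace the same borders on the basal stain. Surviving basal cells are flat and scattered, so verify any apparent absence deeper in the block.

Third, classify each lesion. In prostatic intraepithelial neoplasia (PIN), atypical columnar cells remain polarized around an open lumen, above a largely continuous basal layer. In cribriform PIN, cells pile up, lose polarity and span the lumen, but some basal cells remain and the stroma is not entered, however little SMA survives. In apparent microinvasion, small buds reach the stroma through muscle-free regions, and their basal status is recorded. In unequivocal carcinoma, glands devoid of basal cells infiltrate stroma or fat.

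Nuclear appearance should not overrule these assignments. Atypia diminishes from PIN through cribriform lesions to the microinvasion that arises from them, so an observer hunting for huge nucleoli will overlook the earliest invasion. Nearby lymphocytes are supportive but not diagnostic.

Fourth, tabulate apparent microinvasion and unequivocal carcinoma separately for each genotype. Check the controls against the expected course, in which microinvasion appears at about a year. Frequent carcinoma in much younger controls would call for a review of the basal stains.

The scheme is based on descriptions of FVB mice, and its error rate is unknown. Before scoring a new cross, read a pilot set from both genotypes with and without basal stains, then fix the counting rules.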